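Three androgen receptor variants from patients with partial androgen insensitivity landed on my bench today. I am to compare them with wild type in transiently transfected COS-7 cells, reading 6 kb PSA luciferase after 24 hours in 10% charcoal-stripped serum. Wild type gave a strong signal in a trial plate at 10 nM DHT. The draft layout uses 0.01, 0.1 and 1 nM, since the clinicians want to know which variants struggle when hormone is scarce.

The light in each well comes at the end of a chain: DHT binds receptor, receptor assembles on the promoter, and luciferase is made. Affinity describes only the first link. The promoter can demand far more hormone and respond steeply, perhaps through weak sites that cooperate, though that explanation is unproven. I should expect PSA near baseline at 0.1 nM and only 1- to 2-fold at 1 nM. The draft could leave all four receptors looking dead.

My priority is therefore a wild-type pilot, especially as other labs' results are mixed and our serum or receptor level could shift things. I'll run PSA beside a reporter with two response elements and a TATA box, which should respond well at 1 nM and is my choice for scarce hormone. I'll compare vehicle signals too, since high background can shrink fold induction, as can happen with MMTV reporters.

Doses will be vehicle, 0.1, 1, 2, 3, 5, 10, 30 and 100 nM, to resolve the rise and look for a plateau. I'll fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), with c as concentration and slope n free. If baseline-subtracted signal grows more than tenfold across a tenfold step, n = 1 cannot fit.

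If low-dose PSA wells are flat while the 10 nM control and parallel tandem reporter both respond, the promoter is the likely reason.

For the variants, I'll normalize to receptor protein and express everything relative to vehicle-treated wild type, preserving basal differences. Across at least three independent transfections, I'll calculate 100 × (variant / wild type − 1) in vehicle and at each responsive dose, because a deficit at low doses can become a gain higher up.

Finally, I'll confirm important variants on PSA at doses where it responds. Reporters usually agree, but an effect can reverse. None of this establishes a threshold for the patients' endogenous genes.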